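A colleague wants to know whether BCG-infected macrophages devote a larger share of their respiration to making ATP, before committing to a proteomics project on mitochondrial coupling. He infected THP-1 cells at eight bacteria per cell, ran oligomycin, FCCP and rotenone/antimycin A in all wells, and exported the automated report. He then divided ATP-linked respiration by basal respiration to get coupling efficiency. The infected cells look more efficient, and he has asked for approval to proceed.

Approval should wait, because the denominator is suspect. Giving FCCP before the inhibitors can raise heavily infected cells' final oxygen consumption, sometimes beyond baseline. Subtracting it shrinks basal respiration and leak while leaving ATP-linked respiration unchanged, so efficiency rises spuriously or becomes nonsensical.

The evidence is slim, so he should test this by repeating the plate with six additional wells per condition receiving vehicle instead of FCCP. He should subtract their average post-inhibitor minimum from that condition's last baseline, recompute the ratio, and proceed only if the difference survives.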